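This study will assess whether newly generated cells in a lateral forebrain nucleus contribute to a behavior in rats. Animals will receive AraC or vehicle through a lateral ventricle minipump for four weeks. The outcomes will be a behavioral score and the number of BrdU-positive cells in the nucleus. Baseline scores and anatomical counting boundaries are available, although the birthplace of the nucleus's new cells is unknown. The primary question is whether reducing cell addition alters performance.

**Rationale.** Behavioral inference will depend on first demonstrating suppression within the target. Ventricular BrdU and AraC appear to act chiefly on periventricular progenitors, even with prolonged infusion. Combining them in one pump could therefore leave this nucleus both unlabeled and untreated. Because the supporting evidence is qualitative and defines no boundary, reach will be measured in a preliminary cohort.

**Step 1: Label systemically.** Pumps will contain no BrdU. Both groups will receive it intraperitoneally once a day throughout infusion. The conventional range of 50–200 mg/kg will serve as a starting point, and we will select the lowest dose that yields dependable counts without slowing growth.

**Step 2: Count two regions.** A blinded observer will count matched sections of the target and the anteroventral periventricular nucleus, which serves as the positive control for AraC activity. Each rat will contribute one value per region. Counts will be treated as relative because injections capture only some divisions.

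**Step 3: Estimate suppression.** The following quantity will be reported separately for each region, with a confidence interval:

Knockdown = 1 − (mean AraC count ÷ mean vehicle count).

**Step 4: Decide whether to continue.**

- If both regions show knockdown, the main study will proceed.
- If neither does, delivery and dose will be checked before the validation is repeated.
- If only the positive control does, we will conclude that the pump functions but probably misses the target's progenitors. We will then change the target or adopt local infusion, subject to its own validation.

**Step 5: Interpret behavior.** Group differences in performance will be presented alongside target knockdown. Without demonstrated local suppression, unchanged performance will be reported as uninformative about the role of new cells. Any behavioral change after ventricular AraC will be discussed with the qualification that several regions were affected, so it cannot be attributed to the target alone.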